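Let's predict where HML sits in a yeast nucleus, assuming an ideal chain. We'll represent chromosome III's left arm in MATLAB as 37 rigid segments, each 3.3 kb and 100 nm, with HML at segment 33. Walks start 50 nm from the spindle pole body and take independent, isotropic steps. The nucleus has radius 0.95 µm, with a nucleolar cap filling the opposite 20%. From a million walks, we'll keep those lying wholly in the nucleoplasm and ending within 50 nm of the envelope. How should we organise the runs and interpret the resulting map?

I'll set the scale first. The unconfined arm has a root-mean-square span of 100 nm times the square root of 37, about 0.61 µm. HML is four steps from the end, so it lies roughly 0.2 µm from the telomere. Few walks will approach the nucleolus.

Could discarding walks distort the distribution? Every ideal-chain configuration is generated with equal weight, so rejecting whole walks leaves exactly the equilibrium ensemble satisfying the constraints. Bias would arise if I redrew only offending steps, but this plan doesn't do that. Coding errors are easy to check: I'd generate directions by normalising three-dimensional Gaussian vectors and confirm that unconfined walks have a mean squared span of 0.37 µm², shared equally among the axes.

Will enough survive? Roughly a tenth might stay inside when starting so near the wall, and several percent of those should end in the peripheral shell. That suggests several thousand independent configurations, sparse for a fine three-dimensional grid but adequate for distance distributions and a two-dimensional map.

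I would therefore run ten batches of 100,000 with independent random streams, record acceptance, and pool the segment 33 positions. Using the symmetry about the axis from the spindle pole body to the nucleolus, I'd bin by axial position and distance from that axis at 50–100 nm. Dividing counts by the accepted total and each bin's annular volume gives probability density without an artificial hole along the axis.

I expect a broad territory in the spindle pole body's half of the nucleus, roughly 0.5 µm from that anchor and typically 0.1–0.2 µm inside the envelope. I'd interpret it as a valid population prediction from chain connectivity, confinement and telomere attachment, and use it as the baseline for comparison with measured HML positions.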